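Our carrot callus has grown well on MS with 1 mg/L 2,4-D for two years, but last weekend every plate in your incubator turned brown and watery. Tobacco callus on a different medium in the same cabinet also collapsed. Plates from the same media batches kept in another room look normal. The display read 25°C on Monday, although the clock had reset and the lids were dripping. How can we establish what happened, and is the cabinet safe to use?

The cabinet most likely overheated after a power interruption or controller fault, so keep cultures out for now. The reset clock suggests lost power, dripping lids indicate a large temperature swing, and the healthy plates elsewhere largely clear the media. Monday's 25°C only shows that it recovered. Freezing from stuck cooling is the other candidate, since it also leaves watery tissue, often with cracked or spongy agar.

Before changing any settings, photograph the display and download any temperature and alarm history. Ask building services about outages, including the air conditioning, and check whether the restart loaded a default programme or left the lights on continuously.

Then run it for at least 72 hours, ideally across a weekend, with independent loggers on the top and bottom shelves. While someone is present, cut the power for several minutes and confirm that the fan, cooling and set point all return. Any overshoot, failed restart or tripped breaker calls for an engineer, and a burning smell means leaving it unplugged.

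If it holds within about 1°C, set its independent temperature cutouts, if fitted, to around 20 and 30°C, and try spare plates for a week before trusting it. Meanwhile, subculture your surviving callus and keep it in two locations. If a line has no backup, move any firm, pale fragments to fresh medium and give them three to four weeks.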